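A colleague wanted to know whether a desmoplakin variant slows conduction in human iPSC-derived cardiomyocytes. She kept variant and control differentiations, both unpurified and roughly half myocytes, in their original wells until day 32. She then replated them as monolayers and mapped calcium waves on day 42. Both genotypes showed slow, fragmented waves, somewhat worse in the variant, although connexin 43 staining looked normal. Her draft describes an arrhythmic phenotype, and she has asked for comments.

The replating schedule could have produced these waves, so the claim is premature. Unpurified cardiomyocytes dissociated after roughly day 20 tend to reassemble as poorly connected clusters, even with ten days of recovery and normal connexin staining. That would explain why her controls also conduct badly. She should replate fresh differentiations of both genotypes on day 15, leave them on that surface, and map on day 42 again. The cells will be just as old at recording. Once the controls carry unbroken waves, she can judge what the variant does.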